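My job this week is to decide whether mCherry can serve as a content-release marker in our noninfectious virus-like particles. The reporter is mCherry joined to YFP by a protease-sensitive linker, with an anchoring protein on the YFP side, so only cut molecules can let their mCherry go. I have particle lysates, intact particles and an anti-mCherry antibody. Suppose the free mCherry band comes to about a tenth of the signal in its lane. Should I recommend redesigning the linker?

That band alone can't justify a redesign. With these reporters in particle lysates, anti-mCherry gives a cleaved fraction several-fold below the one from anti-GFP, which detects the YFP half. Free mCherry looks faint even when anti-GFP puts cleavage at about half. Dividing product by total assumes equal recovery and equal signal per molecule, and free mCherry is probably under-detected.

So I need anti-GFP too. I'll load one partly cleaved lysate in duplicate lanes, probe one with each antibody, and calculate P/(P + U) from unsaturated exposures, with P the product and U the uncleaved fusion. Every cut makes one of each fragment, so a much lower mCherry value would show that the discrepancy applies to us.

I'll also permeabilize the intact particles and image mCherry release. The anchor holds uncut reporter inside, and no blot transfer is involved. Release fits the higher, anti-GFP estimate better for these reporters, although neither is an absolute standard.

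If anti-GFP and release both point to substantial cleavage, we keep the linker, however faint the mCherry band is.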